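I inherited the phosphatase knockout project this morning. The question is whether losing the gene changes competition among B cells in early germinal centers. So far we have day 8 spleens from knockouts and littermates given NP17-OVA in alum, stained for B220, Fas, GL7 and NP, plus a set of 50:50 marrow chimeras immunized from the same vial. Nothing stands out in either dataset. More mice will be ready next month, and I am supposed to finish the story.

What catches my eye is the 17 on that vial. At that loading, avidity hands NP binders such a lead that OVA binders barely register, and a knockout could hardly widen it. The chimeras share that weakness. They also ask whether mutant cells beat wild-type cells, which is different from asking which specificity wins.

Above all, I need antigens that allow a real contest. I'll add 100 mM NP-OSu in DMSO to 10 mg/mL OVA in pH 8 carbonate buffer at about 1:1, 5:1 and 10:1 molar ratios, leave them overnight at room temperature, clear the precipitate and dialyze into PBS. Loading is (A430/4230)/(A280/30590). I want about 3 for an OVA lead and about 9 for an NP lead.

Those numbers are nominal, so each batch goes into wild-type mice first: 100 µg intraperitoneally, 1:1 with alum, with spleens taken on day 8. I'll keep two that straddle the switch and leave both populations easy to count, then give each to knockouts and littermates.

I also need an OVA probe. On staining day I'll combine OVA bearing about one biotin with streptavidin-PE at a 4.1:1 molar ratio for two hours on ice. It and NP-PE get separate tubes, both gated on live B220+ Fas+ GL7+ cells.

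My endpoint is each mouse's usual winner divided by its usual loser. I'll show both frequencies, their sum and germinal center size too, since composition can change at constant size. If the phosphatase restrains dominance, knockouts should lean further toward OVA with one conjugate and toward NP with the other. Leaning the same way twice would suggest a repertoire or antigen-specific effect.

Afterward I'll compare naive precursors, measure serum IgG1 to both targets, check by ELISA that OVA epitopes remain exposed, and try B cell-specific deletion, which may recover only part of an effect. The approach rests on one gene at day 8, and I can't infer sequence diversity or later selection, or exclude competition before entry.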